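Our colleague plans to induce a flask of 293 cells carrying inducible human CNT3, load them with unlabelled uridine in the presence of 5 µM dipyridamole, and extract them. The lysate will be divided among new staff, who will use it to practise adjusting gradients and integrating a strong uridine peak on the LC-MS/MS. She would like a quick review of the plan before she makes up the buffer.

The plan is sound. Dipyridamole causes trouble in these cells when uridine uptake is expressed as an induced/uninduced ratio: at 5 µM it lifts the uninduced signal proportionally more, cutting that ratio in half. Here, though, the only product is an induced lysate for chromatography practice, and nobody will divide its signal by a control. The trainees need a large peak, and dipyridamole roughly doubles the uridine signal in induced cells, which serves that purpose well. She should make up the buffer as written and go ahead.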